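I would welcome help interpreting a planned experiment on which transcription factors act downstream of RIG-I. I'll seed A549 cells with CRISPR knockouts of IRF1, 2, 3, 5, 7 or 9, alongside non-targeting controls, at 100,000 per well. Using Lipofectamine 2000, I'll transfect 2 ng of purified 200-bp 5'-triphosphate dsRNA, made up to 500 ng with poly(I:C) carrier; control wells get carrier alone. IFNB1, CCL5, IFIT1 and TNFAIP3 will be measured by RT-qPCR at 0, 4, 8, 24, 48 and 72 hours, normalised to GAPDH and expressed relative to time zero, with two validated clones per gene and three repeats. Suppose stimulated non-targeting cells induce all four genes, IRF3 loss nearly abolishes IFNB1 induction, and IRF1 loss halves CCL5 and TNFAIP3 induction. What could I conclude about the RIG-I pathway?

I first want to know what these cells would actually be sensing. Making a small dose up with carrier works when the carrier is inert bulk nucleic acid that keeps the lipid complexes consistent. Poly(I:C) lacks that property. It is a potent dsRNA mimic, and when transfected it activates MDA5 and RIG-I, depending on length, as well as PKR and OAS/RNase L, and potentially endosomal TLR3. Here there would be 498 ng of it against 2 ng of the defined ligand, about a 250-fold excess by mass.

Could the triphosphate RNA still dominate? It is a very good RIG-I agonist, and A549 responses to poly(I:C) can themselves depend substantially on RIG-I. But half a microgram of transfected poly(I:C) is a strong stimulus in its own right, so I expect the carrier-only wells to induce all four genes about as much as the stimulated wells. Expressing results relative to time zero would conceal this, and subtracting the carrier response would not rescue a system near saturation. At later times, translational arrest, RNA degradation and cell death could further distort both the targets and GAPDH.

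So I could conclude that IRF3 is needed for most IFNB1 induction, and that IRF1 contributes to CCL5 and TNFAIP3 induction, in response to transfected dsRNA that is mostly poly(I:C). I could not assign either effect specifically to RIG-I. The IRF3 result fits known RIG-I signalling but fits MDA5 or TLR3 equally well, and IRF1 could be acting through another sensor or secondary cytokine signalling.

Before running the panel, I would replace the carrier with a non-stimulatory one, such as single-stranded poly(C), and confirm that carrier alone stays near untreated levels. I would then check that the response to 2 ng of ligand disappears in RIG-I knockout cells. With those in place, the same knockout pattern would support roles downstream of RIG-I, whether direct or indirect.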